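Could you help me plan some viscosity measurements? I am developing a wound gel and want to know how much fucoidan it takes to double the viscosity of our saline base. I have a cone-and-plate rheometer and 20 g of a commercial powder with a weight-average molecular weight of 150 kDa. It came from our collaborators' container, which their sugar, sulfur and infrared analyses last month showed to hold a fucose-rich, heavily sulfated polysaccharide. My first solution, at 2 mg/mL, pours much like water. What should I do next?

A quick verdict that the powder cannot thicken your base would go beyond what pouring one dilute solution can show. Fucoidan often adds little viscosity at that concentration.

A thin solution would raise a question of identity if you had only a label and a molecular weight, because material sold as fucoidan can lack the polymer and still appear to have a reasonable size. Your collaborators have already established fucose and sulfate in this same container. You can rely on their work and run an ordinary concentration series.

1. Determine moisture on a small portion so that you can express concentrations as dry mass.

2. Make solutions at 2, 5, 10, 20 and 40 mg/mL in your saline base, with three separate preparations of each. Keep the base and pH the same, since charged chains change their dimensions with ionic strength.

3. Mix gently, leave the solutions to hydrate overnight in the refrigerator, and check for lumps and bubbles.

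4. Check the rheometer with a low-viscosity standard. Then measure the base alone at your intended use temperature, with a solvent trap fitted.

5. Let each sample reach that temperature and sweep from about 10 to 500 s⁻¹. Discard points below the reliable torque limit or affected by flow instability. Use a capillary viscometer if the thinnest samples give too little signal.

6. Divide each viscosity by that of the base at the same shear rate. Plot this ratio against concentration and interpolate to two, extending the series if necessary.

7. Prepare a fresh solution at the estimated concentration and measure it to confirm the answer.

Report the material as fucoidan, giving the lot, your collaborators' characterization, the temperature and the shear rate. If the required concentration is impractical, treat that as a real property of this fucoidan and consider adding a separate thickener.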